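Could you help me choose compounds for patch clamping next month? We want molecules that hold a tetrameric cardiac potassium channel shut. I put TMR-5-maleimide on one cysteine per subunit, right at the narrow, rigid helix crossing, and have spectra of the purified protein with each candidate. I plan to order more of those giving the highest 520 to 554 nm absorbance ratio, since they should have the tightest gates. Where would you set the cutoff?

Hold the order, because that ranking could select openers. Your short-tethered dyes may stack better once the gate loosens enough for them to align. Evidence for this is limited, so test known open and shut states first.

Then rerun the candidates at 0.05 and 0.5 dye per subunit, measuring fluorescence anisotropy. Energy transfer between nearby dyes lowers it, so favor compounds giving the largest sparse-minus-heavy difference. Trust that difference only where sparse anisotropy stays steady and mean lifetimes match throughout. Keep the absorbance ratio as a calibrated state marker.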